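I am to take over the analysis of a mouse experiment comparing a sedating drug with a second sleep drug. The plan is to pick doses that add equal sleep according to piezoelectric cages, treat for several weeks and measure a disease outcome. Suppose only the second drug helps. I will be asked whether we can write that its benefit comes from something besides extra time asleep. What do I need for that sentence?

The sentence needs equal sleep, and so far the plan only gives me equal readings. Piezo infers sleep from movement and breathing. An error shared by both drugs would cancel in the comparison, but one that changes with the drug would remain, however many cages I ran.

That can happen. In amyloid-model mice dosed at lights-on, high-dose doxepin can look as effective as lemborexant on piezo because its sleep is overstated more, particularly in the dark. Perhaps sedated mice lie quietly awake and fool the classifier, though order or recording conditions could play a part. I can't assume our sedative behaves the same way, or borrow a correction for it. I have to check our own regimen against EEG/EMG.

First, I'll ask for an implanted subset and budget for surgery, 5 days of recovery and manual scoring.

Next, each mouse will get vehicle and each drug for 3 days apiece, at our doses and dosing time, with piezo running simultaneously. I'll balance the order so that it isn't confused with treatment. Washouts must clear each drug, and 3 days is my starting point.

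Then I'll score 10-second epochs as wake, NREM or REM, and summarize by hour and by light and dark phase. Subtracting EEG sleep from piezo sleep for every animal, treatment and phase will show whether the error is uneven.

Finally comes the number that matters most, the between-drug difference in EEG sleep. Its confidence interval must exclude differences that are substantial relative to the sleep gain. A nonsignificant test won't do. If there is a substantial gap, I'll try adjusting doses by EEG and recheck. If the estimate is vague, I'll add animals or call the match unconfirmed.

Whether either drug improves the outcome over vehicle is unaffected, so I can report that regardless. Until the match passes, I'll write "piezo-estimated sleep" and keep duration among the explanations.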